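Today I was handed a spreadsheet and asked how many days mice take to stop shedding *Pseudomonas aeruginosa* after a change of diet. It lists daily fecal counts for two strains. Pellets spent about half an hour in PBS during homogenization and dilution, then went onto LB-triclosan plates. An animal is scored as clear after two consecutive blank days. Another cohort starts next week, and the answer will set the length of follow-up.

Before calculating clearance times, I have to ask whether blank means absent. PBS exposure can stop living, otherwise resistant *P. aeruginosa* from forming colonies on LB-triclosan. Strains suffer unequally, and sparse platings appear to suffer most, so declining shedding could look like early clearance. No single factor will rescue this spreadsheet.

I will base follow-up on the next cohort, plated on Vogel–Bonner minimal agar without triclosan. Using LB instead of PBS at every step is another option, but it is unvalidated for feces, so I would first test it on spiked pellets.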